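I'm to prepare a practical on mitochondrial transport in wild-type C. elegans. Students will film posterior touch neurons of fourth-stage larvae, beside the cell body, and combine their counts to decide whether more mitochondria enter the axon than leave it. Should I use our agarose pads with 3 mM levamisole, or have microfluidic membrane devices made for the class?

The pads bring a drug into contact with working neurons, and a convenience of that sort can change the very activity being counted. Indeed, this dose roughly doubles the fraction of mitochondria moving, even in a membrane device, while reducing anterograde speed by about a quarter. If the class were estimating either quantity, the pads would give a distorted picture of normal transport.

The trouble requires a readout that the drug shifts, though, and ours is only the balance of entries and exits. In this neuron, at this stage and dose, entries outnumber exits by about two to one with either levamisole or drug-free restraint. The devices would cost time and lead to the same answer.

I'll use the usual pads. Students will mark the start of the axon, tally crossings in each direction, and compare the totals.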